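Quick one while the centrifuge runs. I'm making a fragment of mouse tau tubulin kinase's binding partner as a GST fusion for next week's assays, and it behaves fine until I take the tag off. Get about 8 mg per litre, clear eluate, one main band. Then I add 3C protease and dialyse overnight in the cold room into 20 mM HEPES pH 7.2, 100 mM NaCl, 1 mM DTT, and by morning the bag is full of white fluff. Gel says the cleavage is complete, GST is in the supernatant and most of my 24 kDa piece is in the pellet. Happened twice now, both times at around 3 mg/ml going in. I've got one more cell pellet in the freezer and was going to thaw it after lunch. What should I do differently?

GST was probably keeping your fragment soluble, and 3 mg/ml in low salt is too much for it alone. Thaw the pellet, but hold off bulk cleavage.

1. Check the cleaved fragment's pI and buffer at least one unit away from it.
2. Cleave 50 µl samples overnight at 0.5 to 1 mg/ml, comparing 150, 300 and 500 mM NaCl, each with 10% glycerol and fresh DTT, with and without 50 mM arginine/glutamate.
3. Spin hard, run supernatants and pellets, and scale up the winner without dialysis. Remove GST on glutathione resin after desalting into that buffer.

If everything precipitates, use the fusion next week with a GST-only control, so save half uncleaved. Gel filter it first, since soluble aggregates would point to misfolding and call for new construct boundaries.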